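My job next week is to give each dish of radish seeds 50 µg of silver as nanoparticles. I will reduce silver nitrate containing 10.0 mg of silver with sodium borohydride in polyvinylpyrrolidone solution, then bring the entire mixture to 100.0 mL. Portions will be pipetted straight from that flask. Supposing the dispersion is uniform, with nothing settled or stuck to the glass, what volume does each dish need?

Borohydride makes me think of sodium borate, which stays in these polymer-capped particles when they are precipitated with acetone, washed with water and acetone, and dried. It adds weight that survives heating and gets mistaken for silver. But I am weighing no powder. All the silver I add stays evenly spread through one known volume, and dissolved borate cannot change that amount. My concentration is 10.0 mg divided by 100.0 mL, or 100 µg/mL. I will pipette 0.50 mL into each dish.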